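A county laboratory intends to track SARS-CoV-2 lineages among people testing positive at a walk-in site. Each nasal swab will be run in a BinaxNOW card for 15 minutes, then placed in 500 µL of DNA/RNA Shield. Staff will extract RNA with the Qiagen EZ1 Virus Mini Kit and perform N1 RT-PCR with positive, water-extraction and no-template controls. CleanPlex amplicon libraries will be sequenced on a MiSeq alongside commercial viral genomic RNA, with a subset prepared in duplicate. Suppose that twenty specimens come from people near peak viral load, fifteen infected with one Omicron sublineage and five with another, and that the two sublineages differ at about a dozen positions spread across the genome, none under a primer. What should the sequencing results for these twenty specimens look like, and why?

Lineage calling depends on recovering enough viral RNA to amplify across the genome. Near peak load, a nasal swab commonly carries roughly millions of genome copies or more, whereas tiled amplicon sequencing needs roughly hundreds to thousands per reaction.

Could the antigen test use up that margin? Its buffer is designed to release protein, and some RNA will wick into the strip or degrade. However, only a few drops are applied, the swab retains much of its material, and exposure lasts just 15 minutes before DNA/RNA Shield inactivates nucleases. Even a tenfold loss would add only about 3.3 PCR cycles and leave ample template, and short amplicons tolerate partial fragmentation. The card step should therefore not compromise these specimens.

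None of the distinguishing positions lies under a primer, so both sublineages should amplify similarly. With a dozen markers spread across the genome, an occasional weak amplicon will not prevent assignment.

All or nearly all twenty specimens should thus be strongly N1-positive, with Ct values roughly in the teens to mid-twenties, and yield near-complete genomes. Negative controls should be clean, the commercial RNA should match its known sequence, and duplicates should agree. The genomes should fall into two clear groups, fifteen of one Omicron sublineage and five of the other, separated at the expected dozen or so positions, with a few additional mutations in individual specimens.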